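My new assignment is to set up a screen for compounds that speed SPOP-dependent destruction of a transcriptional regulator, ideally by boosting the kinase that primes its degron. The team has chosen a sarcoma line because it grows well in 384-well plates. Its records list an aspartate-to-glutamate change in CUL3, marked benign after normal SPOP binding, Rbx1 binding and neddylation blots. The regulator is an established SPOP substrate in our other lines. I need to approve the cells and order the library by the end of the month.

I should establish that this line still degrades the regulator through CUL3–SPOP before ordering anything. The benign label rests on assembly alone. A conservative scaffold change can leave assembly intact while weakening the adaptor's binding to substrate, and a screen in such cells could miss the very compounds we want.

1. I will compare empty vector, wild-type CUL3 and the variant at matched cullin and SPOP expression. Titration comes first, because I need a nonsaturating dose at which wild type clearly lowers the regulator. With S as its normalized abundance, activity is (S_vector − S_variant)/(S_vector − S_wild-type). A value near one is normal, and a value near zero means no effect.

2. I will pull down SPOP from all three conditions and divide recovered regulator by recovered SPOP. A short proteasome block should equalize the inputs, so that accumulated substrate cannot conceal poor binding. This measures what the records omit.

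3. I will read that result alongside the assembly blots. Reduced recovery would suggest an intact ligase that captures substrate badly. Normal recovery with failed degradation would send me to ubiquitin transfer.

4. In the screening line and several wild-type lines, I will separately deplete CUL3, deplete SPOP and inhibit the priming kinase, verifying each treatment. This matters most for the purchase. The regulator should accumulate wherever the pathway works, so a flat response in our line would suggest that it is already inactive.

5. I will check half-life, ubiquitination and mRNA, using a degron-mutant regulator as a negative control. If the line is defective, I will sequence its adaptor and degron and try restoring wild-type CUL3.

This kind of defect has only limited, qualitative support, and our variant may well be fine. If recruitment and the cellular responses are normal, I will approve the line for this substrate. Otherwise, we will screen in one that responds.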